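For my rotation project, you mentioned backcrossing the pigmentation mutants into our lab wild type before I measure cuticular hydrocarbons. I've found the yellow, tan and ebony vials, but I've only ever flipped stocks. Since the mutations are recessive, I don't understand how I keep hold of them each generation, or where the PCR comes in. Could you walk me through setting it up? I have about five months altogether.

You keep each mutation by breeding from carriers, and only ebony really needs PCR to identify them. Run three separate lines at 25°C, allowing two weeks per generation. Start by crossing five mutant males to ten wild-type virgins. To get virgins, clear the vials, collect females within eight hours, and hold them for three days to check that no larvae appear.

Yellow and tan are X-linked, so they show in males. All daughters of your first cross are carriers. Cross them as virgins to wild-type males, pick the mutant sons, cross those to wild-type virgins, and repeat. Tan is subtle, so compare flies aged a few days beside wild type.

Ebony is on chromosome 3. Your first daughters are all carriers, but only half are thereafter. Each generation, put ten virgins in separate vials with wild-type males. Once larvae appear, PCR each mother and keep the carriers' vials. Use females because males don't recombine. Send me the allele name now so we can find a marker and test it on both stocks and the F1. If it's e^11, we can use its roughly 500 bp deletion. With e^1, PCR across the listed insertion can give a wild-type-sized band, hiding carriers. Stocks may differ, so check your dark flies first, and if they give that band we'll use a linked marker or switch to e^11. If the PCR stalls, cross each mother's sons to ebony virgins, since dark offspring reveal a carrier family, although this costs time.

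Aim for five or six crosses to wild type, taking about twelve weeks. Then intercross ebony carriers and breed from the dark offspring. For yellow and tan, cross carrier females to mutant males and breed from mutant offspring of both sexes. Allow six weeks for this and expansion, leaving about three for measurements. Some linked DNA will remain, so keep two independent lines per mutation if you can.

Keep the previous generation at 18°C as insurance, and practise the hydrocarbon extraction on wild type meanwhile. For the real comparison, match sex, age, mating status and rearing density, since all affect the profile.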